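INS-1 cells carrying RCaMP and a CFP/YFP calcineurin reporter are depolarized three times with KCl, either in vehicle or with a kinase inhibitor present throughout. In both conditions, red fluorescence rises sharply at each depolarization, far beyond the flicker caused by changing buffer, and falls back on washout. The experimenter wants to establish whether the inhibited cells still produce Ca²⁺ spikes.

These traces arise as Ca²⁺, at concentration C, occupies a fraction of the indicator of roughly Cⁿ/(Kdⁿ + Cⁿ), where Kd marks half occupancy and n is the Hill coefficient. Spikes far below Kd barely change that fraction, so a flat trace would call for a higher-affinity sensor. Here every depolarization gives a clear signal in both conditions, so RCaMP's sensitivity suffices. Divide background-subtracted intensity by baseline, count the reversible, pulse-locked peaks exceeding buffer changes, and report that spikes persist. No second indicator is needed.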